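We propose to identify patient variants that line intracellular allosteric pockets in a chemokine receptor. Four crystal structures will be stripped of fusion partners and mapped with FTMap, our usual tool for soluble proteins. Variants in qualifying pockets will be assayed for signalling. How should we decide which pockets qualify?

This choice imports a test from other targets and applies it before any experiment. Requirements fitted to familiar cases remove unfamiliar ones systematically. Listeria surveys that demand DNA fingerprints from two enzymes lose whole resident strains, because one enzyme gives no pattern, possibly owing to methylation.

The equivalent here is the customary 16 probe clusters. It would reject about four in ten real interior GPCR allosteric sites, leaving their variants unassayed.

Please state that you will not use it. Potent ligands bind such pockets at 7 to 13 clusters, probably partly because other sites take up probes. Run FTSite too, and accept pockets ranked in either program's top three in any of the four structures. For the remainder, add together adjacent hot spots sharing a cavity, and accept those that then reach the top three.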